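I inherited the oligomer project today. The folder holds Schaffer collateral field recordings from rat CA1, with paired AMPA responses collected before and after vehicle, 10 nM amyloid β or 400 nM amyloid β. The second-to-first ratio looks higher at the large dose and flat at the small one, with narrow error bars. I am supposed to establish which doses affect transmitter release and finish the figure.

I can't label the small dose inactive yet. Release can fall at high doses but rise at low ones, and a flat ratio doesn't exclude that rise. If oligomers desensitize AMPA receptors at rest, pulse one might cause less additional desensitization, lifting the ratio and hiding a presynaptic drop in it. Narrow error bars wouldn't reveal that bias. Still, the idea is unreplicated, and labs dispute whether desensitization ordinarily lowers the ratio, so I need evidence from our slices.

My priority is FM1-43 unloading at both doses and in vehicle, since it bypasses the receptors. pHluorin would also work.

Cyclothiazide blocks desensitization but can alter release and inhibition, so these recordings will only be support:

1. I'll give treated and vehicle groups 100 µM cyclothiazide with identical solvent and timing. Time-matched slices without it will separate its effect from drift.
2. I'll allow at least 10 minutes for stabilization and inspect the growing responses for population spikes.
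3. I'll collect baseline pairs at several intervals, including 25 and 50 ms, add oligomers or vehicle with the drug still present, and repeat after 30 minutes.
4. I'll divide mean second slope by mean first slope and compare changes between groups. A falling ratio with a growing first response supports more release, and the reverse supports less.
5. In separate slices, I'll add cyclothiazide after oligomers or vehicle. The estimated bias is the drug-induced ratio change in vehicle minus that in oligomers, and I'll test that interaction directly. Masking predicts a positive value, with treated slices showing little ratio change but more response growth. If the control ratio doesn't rise, my data don't support masking.

Should release increase, a CaV2.1 blocker ought to prevent it if those channels are responsible. Where the methods conflict, I'll favor imaging. For now, my legend will say that the unchanged ratio does not exclude altered release.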